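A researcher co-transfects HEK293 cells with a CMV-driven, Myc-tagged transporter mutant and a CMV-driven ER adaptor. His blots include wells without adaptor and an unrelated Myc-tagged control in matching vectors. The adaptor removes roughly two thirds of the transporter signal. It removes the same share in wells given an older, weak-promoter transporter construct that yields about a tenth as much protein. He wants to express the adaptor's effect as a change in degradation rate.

Let the transporter be made at rate s and removed at rate kP, where P is its abundance. Near steady state, P = s/k. Adding adaptor changes k and may also scale plasmid expression by a factor a, so the transporter's with-to-without ratio is a × k(without)/k(with). The unrelated control's ratio estimates a. Dividing the first ratio by the second gives the fraction remaining, F = k(without)/k(with).

This assumes that removal keeps pace with abundance. A CMV-driven substrate can break that assumption, probably by exceeding the cell's ubiquitination and extraction capacity. In that case F falls when expression is lowered, and the substrate belongs under a weaker promoter.

Here, the adaptor removes the same share at a tenth of the expression. Overload is therefore not masking its effect, and he can keep the CMV design and analyze the blots he has.

The fold increase in the degradation constant is 1/F, or about threefold if the control is unchanged. A routine chase will confirm the rate, since transient expression only approximates steady state.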